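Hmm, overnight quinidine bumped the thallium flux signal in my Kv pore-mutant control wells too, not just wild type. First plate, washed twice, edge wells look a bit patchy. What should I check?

I'd suspect uneven cell numbers or dye loading first, given the patchy edges. If the mutant is truly nonconducting, its signal is background, such as endogenous channels, Na/K pump uptake or leaky cells.

- Inspect the monolayers and baseline fluorescence, then reanalyze initial F/F0 slopes without the edge wells. If the bump disappears, it was probably a plate artifact.
- Repeat with treatments interleaved, gentle washes and buffer in the outer wells.
- Include untransfected cells with and without quinidine. A rise there means a host cell effect, so check viability and try a lower dose.
- Add a blocker of your Kv during the read. If it removes the mutant's bump, the mutant may conduct and be rescued too.

If it persists, confirm by surface staining or patching after thorough washout.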